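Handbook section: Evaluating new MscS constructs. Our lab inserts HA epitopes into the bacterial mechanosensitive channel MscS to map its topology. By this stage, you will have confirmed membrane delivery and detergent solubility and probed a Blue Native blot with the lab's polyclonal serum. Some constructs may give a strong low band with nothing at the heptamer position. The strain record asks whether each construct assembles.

1. Leave that field blank for now, because polyclonal serum can overlook tagged heptamers while detecting smaller forms clearly.
2. Probe duplicate native blots of one extract with serum and anti-HA, including untagged and functional tagged controls to establish specificity. A heptamer band with either antibody demonstrates some assembly.
3. Test patch-clamp activity and osmotic shock rescue in a channel-deficient strain, because anti-HA can also fail. Retained activity suggests hidden, scarce or detergent-sensitive heptamers.
4. Enter "impaired assembly or stability" only when both antibodies find smaller forms alone and function changes accordingly, since each result is ambiguous by itself.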